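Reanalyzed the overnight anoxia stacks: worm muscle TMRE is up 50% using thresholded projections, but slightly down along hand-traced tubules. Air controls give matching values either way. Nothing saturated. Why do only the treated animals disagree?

Most likely your threshold is picking up protein aggregates. Prolonged anoxia makes them form inside worm muscle mitochondria, even in wild type, and TMRE stains them as bright puncta. A threshold keeps the puncta and swollen segments while dropping dim tubules, so the mean of the surviving pixels rises. Hand tracing follows the tubules, including their dim stretches, and tends to skip round objects. Control mitochondria have few aggregates and are fairly uniform, so both methods agree.

Projection can add to this. Anoxia often rounds and swells mitochondria, and thicker or overlapping objects look brighter at the same potential, especially in sum projections. Maximum projections favor puncta and can also pull in gut granules or hypodermal signal from other planes. Finally, if the threshold is automatic, a few bright spots can raise the cutoff in treated images alone.

The quickest test is to overlay the mask and your traces on a few treated stacks, then compare mask area and threshold values between groups. If the mask shrinks onto bright spots and misses traced tubules, it is selection bias. Next, measure the same traces on both the projection and the best-focused single plane. If the increase appears only in the projection, depth is responsible. Scroll through z as well to confirm that the bright objects lie within muscle.

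For the final analysis, use background-subtracted single planes and a mask from mitochondrial GFP, if you have it, so that TMRE brightness doesn't decide what gets measured. Otherwise, use a permissive local threshold checked against blinded tracing. Detect puncta with the same settings in both groups, dilate them by about one optical resolution width and remove them from the mask. Report the median of the remaining pixels, puncta count and intensity, and the excluded area fraction separately, with one value of each per worm.

I wouldn't report the 50% as a rise in potential. The traces are the better estimate for tubules, though they can miss fully depolarized ones. Some spots could still be polarized fragments, so check them in an aggregate reporter strain. On the next run, add mitochondrial GFP and confirm that FCCP collapses the tubule signal. Note whether the puncta persist, but losing them wouldn't rule out aggregates, whose staining may or may not depend on potential.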